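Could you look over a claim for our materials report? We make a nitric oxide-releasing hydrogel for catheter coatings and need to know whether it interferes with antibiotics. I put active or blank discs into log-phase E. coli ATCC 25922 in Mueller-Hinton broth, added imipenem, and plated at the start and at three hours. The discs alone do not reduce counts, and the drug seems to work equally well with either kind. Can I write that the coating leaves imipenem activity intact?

For now, you can say that only of Mueller-Hinton broth. Well-fed E. coli appears to keep its membrane energized when NO blocks its oxidases, so imipenem goes on killing. With fewer nutrients, the same disc might spare much of the population.

Keep the disc loading fixed. Grow and challenge log-phase cells in both your broth and M9 with 0.4% glucose, matching inoculum and shaking. Test each disc type with and without drug, and check that imipenem kills well in M9 while the discs stay nonlethal. Add tubes with roughly 50 µM CCCP, alone and with drug, to show that a nonlethal uncoupler produces detectable rescue.

Divide final by starting counts, then take log10 of the active-disc to blank-disc survival ratio under imipenem. Also read 1 µM DiSC3(5) after about 15 minutes with the discs, alongside untreated and fully depolarized cells from each medium.

A larger fluorescence rise and better survival in M9 would mean that interference depends on medium. The evidence is slim and comes from soluble donor, so check growth and NO release in both liquids.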